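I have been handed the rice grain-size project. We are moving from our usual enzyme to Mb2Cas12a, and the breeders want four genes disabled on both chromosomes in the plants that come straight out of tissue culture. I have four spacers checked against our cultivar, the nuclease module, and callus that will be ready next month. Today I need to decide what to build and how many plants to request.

Differences between guide cassettes persist into regenerated plants, so I cannot count on weeks of culture to finish the editing. Mb2Cas12a processes its own arrays, which makes a compact array tempting. In stable rice, though, a Cas12a array with ribozymes only at its ends can edit poorly even from its own strong promoter.

I need two features together. The guides get their own maize ubiquitin Pol II cassette, separate from the nuclease's, and every crRNA gets its own hammerhead and HDV ribozymes. I will join the four units by Golden Gate. Moving those units onto the nuclease transcript would cost me complete knockouts.

I expect most lines, though not all, to be biallelic throughout. Evidence for this enzyme is thin and labs' results differ, so I will sequence all four sites in at least 30 independent lines and find the fully biallelic fraction, f. Later batches need ln(0.05)/ln(1-f) lines for a 95% chance of at least one complete knockout. If f were 0.5, that would mean five.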